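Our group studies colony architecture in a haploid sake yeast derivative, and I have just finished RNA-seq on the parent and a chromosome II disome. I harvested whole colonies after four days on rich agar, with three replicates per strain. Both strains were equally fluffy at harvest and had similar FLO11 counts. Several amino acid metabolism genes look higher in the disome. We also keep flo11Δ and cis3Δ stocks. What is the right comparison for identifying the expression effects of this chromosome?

Compare the disome directly with its parent, using the libraries you already have.

Your deletion stocks would matter if the disome had turned smooth and you needed to estimate what that change contributed. You would then want a smooth control that retains FLO11 expression, because flo11Δ brings a broad response of its own that can be mistaken for an effect of shape. Your strains are equally fluffy and express FLO11 similarly, so there is neither lost structure nor FLO11 repression to account for.

Check replicate agreement and confirm the karyotype. Normalize with chromosome II excluded, run your usual differential expression model, and control the false discovery rate. For genes on chromosome II, subtract one from the log2 fold change to see what remains beyond the expected doubling. Leave all other values as they are.

If the amino acid metabolism genes pass your thresholds, report them as responses to the disomy under these conditions, noting any that dosage alone explains. An independently derived disome would help exclude an unrelated mutation.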